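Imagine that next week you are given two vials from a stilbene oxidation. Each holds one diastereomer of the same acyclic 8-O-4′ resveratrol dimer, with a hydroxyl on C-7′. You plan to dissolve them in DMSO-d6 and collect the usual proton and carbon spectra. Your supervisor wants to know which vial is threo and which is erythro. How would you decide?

The splitting between H-7′ and H-8′ reflects their dihedral angle, averaged over all the shapes the molecule adopts. In many neolignans, that average gives threo a clearly larger coupling. In DMSO-d6, however, both of your vials will give about 6–7 Hz. Perhaps the central bond turns more freely in that solvent, or perhaps DMSO disrupts an internal hydrogen bond.

So turn to the carbons, and above all, run the two samples under the same conditions with the same referencing. A careless offset can be as large as your evidence. Find C-7′ and C-8′ with HSQC and HMBC, remembering that C-7′ is the upfield one in these alcohols. Between vials, expect about half a ppm at C-7′ and up to one ppm at C-8′. On the authority of earlier assignments, we call the compound that is downfield at both threo.

Now take fresh proton spectra in acetone-d6. Read the H-8′ doublet, which escapes splitting by the hydroxyl. Here these alcohols do separate, with threo around 7 Hz and erythro around 6 Hz. If that contradicts your carbons, seek a standard or crystal structure. If it agrees, label the vials.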